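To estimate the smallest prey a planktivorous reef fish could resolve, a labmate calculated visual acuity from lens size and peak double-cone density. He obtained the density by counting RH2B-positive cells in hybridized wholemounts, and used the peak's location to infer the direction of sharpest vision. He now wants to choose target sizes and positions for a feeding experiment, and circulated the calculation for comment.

Both predictions need a firmer density map. Hybridization can reduce counts unevenly, apparently by dislodging photoreceptors. Because estimated acuity scales with the square root of density, losing half the cones would lower it by about 30%, while a displaced peak would misdirect the targets. He should use his stained retinas to verify that RH2B marks one member of virtually every intact double cone. He should then count pairs per mm² in fixed retinas that were never hybridized, and recalculate acuity and viewing direction from that map's peak.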